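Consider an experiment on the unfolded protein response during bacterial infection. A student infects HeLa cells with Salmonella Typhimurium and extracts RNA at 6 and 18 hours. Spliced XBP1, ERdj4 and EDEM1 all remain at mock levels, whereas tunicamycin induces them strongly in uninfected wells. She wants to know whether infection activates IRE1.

These data leave IRE1 status undetermined. IRE1 only cuts XBP1 RNA, and the ligase RTCB must rejoin it. During infection, RTCB can fall and splicing stay flat while phosphorylated IRE1 signals through TRAF2 to JNK. ERdj4 and EDEM1 merely follow spliced XBP1, and the tunicamycin control tests only uninfected cells.

The essential measurement is early phosphorylation. Collect RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 20–24 hours. Immunoblot phospho-IRE1 (Ser724) and total IRE1, then calculate:

Fold phosphorylation = (phospho/total in infected cells) ÷ (phospho/total in time-matched mock).

Set the threshold from replicate variation. Measure RTCB protein, splicing and phospho/total JNK alongside, using independent IRE1 siRNAs to verify the band and test whether JNK activation requires IRE1.

At each time, score a reproducible rise in phosphorylation as active IRE1, and report splicing separately. Report no detectable activation only when both stay flat with working controls.

Laboratories have obtained mixed results, and RTCB loss remains an unproven explanation, so compare both readouts in your own cells.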